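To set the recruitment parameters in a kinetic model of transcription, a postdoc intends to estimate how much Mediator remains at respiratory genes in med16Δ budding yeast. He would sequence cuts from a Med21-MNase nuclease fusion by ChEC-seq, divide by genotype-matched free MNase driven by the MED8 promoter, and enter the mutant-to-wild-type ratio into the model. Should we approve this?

Not yet. That control's signal climbs when budding yeast loses Med16, so his model could inherit an exaggerated recruitment defect. He should compare genotypes for depth-scaled control signal in his windows and blot for Med21-MNase.

Stability in both clears his plan. Changed fusion abundance calls for trying rapid Med16 depletion. A control shift alone calls for also dividing upstream by gene-end signal within each library, using 500 bp each. Which ratio is more accurate remains unresolved, so he should model only changes both detect, running the model with each estimate.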